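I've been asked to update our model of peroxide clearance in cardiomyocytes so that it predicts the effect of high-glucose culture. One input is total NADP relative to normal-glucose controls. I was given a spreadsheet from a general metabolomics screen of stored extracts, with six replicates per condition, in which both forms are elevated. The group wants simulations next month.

Every simulation will inherit this input, and I can't yet trust that it even points upward. High glucose may alter the extracts enough to change how these labile cofactors persist or ionize, which would bias all six replicates together. Too little is known about the error's size or direction for me to apply a correction.

I'll scan the spreadsheet for conflicting shifts in precursors, pentose phosphate intermediates and products of NADP-dependent enzymes. Either way, the parameter must come from new cells, about five cultures per condition.

My bench request will specify immediate quenching with cold 0.1 M formic acid in 40:40:20 acetonitrile:methanol:water, three minutes on ice, then roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Cold-centrifuged extracts must reach targeted LC-MS that day, with each form freshly calibrated. I also want individual spikes in both conditions to expose interconversion and show that recovery, (spiked − unspiked) / added, differs much less than the effect.

Then I'll enter the fold change in (moles NADP+ + moles NADPH) / protein and simulate across its confidence interval.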